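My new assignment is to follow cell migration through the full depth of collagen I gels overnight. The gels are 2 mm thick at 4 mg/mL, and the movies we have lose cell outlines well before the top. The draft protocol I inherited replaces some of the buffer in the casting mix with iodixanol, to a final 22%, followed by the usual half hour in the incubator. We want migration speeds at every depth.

A rushed run would mistake a clear well for a well-matched gel, when it would probably hold liquid collagen and sinking cells. Iodixanol inhibits fibril assembly, and even 3% can prevent gelation. The protein can gel again after dialysis, but that is no help in a running experiment.

So I will change the order. I will neutralize on ice at 1x salt, add cells suspended without iodixanol, and incubate at 37°C for 30–60 minutes until the gel holds when tilted. Only then will I overlay isotonic medium with 22% w/v iodixanol, exchanging it two or three times and leaving it on overnight. Equilibration scales with thickness squared, so my gels need roughly four hours, against one hour at 1 mm.

I cannot assume that formed fibrils tolerate the soak. I will first make three cell-free gels, one untreated, one soaked and one premixed, and tilt them. If only the premixed one runs, iodixanol is the likely cause. The soaked gel must also survive the night before I check viability and spreading.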